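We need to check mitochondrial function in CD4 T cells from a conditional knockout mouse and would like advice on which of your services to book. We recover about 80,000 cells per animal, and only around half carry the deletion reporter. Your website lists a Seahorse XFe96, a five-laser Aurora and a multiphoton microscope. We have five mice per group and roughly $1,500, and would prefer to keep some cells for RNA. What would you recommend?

Book the Aurora. You have about 40,000 reporter-positive cells per mouse, and Seahorse typically needs 150,000 to 300,000 T cells per well. Flow also lets you compare reporter-positive and negative cells within each animal.

Set aside about 30,000 cells per mouse for RNA, and have them sorted by reporter directly into lysis buffer, since unsorted material would dilute the effect. That should support qPCR, including confirmation of the deletion, or low-input sequencing later.

Stain the rest with about 10 to 20 nM TMRM for membrane potential and 50 nM MitoTracker Green for mass, for 30 minutes at 37°C, plus viability dye, CD4, CD44 and CD62L. Treat a third with 5 to 10 µM FCCP as the depolarized baseline. Tell us the reporter when booking, because GFP or YFP clashes with MitoTracker Green and tdTomato with TMRM. With a green reporter, drop the mass dye, and with tdTomato, use DiIC1(5) for potential.

Plan on one pilot with spare cells and two to three hours of acquisition, with both genotypes in each session. That plus a short sort and qPCR should fit $1,500, subject to a quote, but sequencing probably won't.

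These dyes don't measure respiration. If you find a difference, multiphoton NAD(P)H imaging is a good follow-up on few cells, while Seahorse makes sense only if expanded, activated cells suit your question. Although acute respiratory inhibition raises NAD(P)H, a lasting defect can leave activated lymphocytes dimmer than controls. This varies between systems and may not hold in your T cells, so match activation state and glucose, and check with oligomycin. Respiring cells should brighten, while deficient ones barely change.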